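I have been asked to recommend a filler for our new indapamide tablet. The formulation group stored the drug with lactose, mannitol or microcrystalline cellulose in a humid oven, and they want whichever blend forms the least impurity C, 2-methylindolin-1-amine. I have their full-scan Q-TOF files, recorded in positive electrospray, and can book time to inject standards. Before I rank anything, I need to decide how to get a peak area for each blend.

This amine loses two hydrogens easily and can show up mainly as [M+H−2H]⁺. If I integrate only [M+H]⁺, every filler could look harmless. I will therefore extract m/z 147.0917 ±0.003, keeping 149.1073 as weak support. The oxidation product, 2-methylindol-1-amine, also gives 147.0917, so I need standards of both compounds to assign peaks by retention time. Evidence for this ion preference is thin, and a fresh standard on our instrument gets the last word. Before ranking, I will spike each blend to check that the responses are comparable.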